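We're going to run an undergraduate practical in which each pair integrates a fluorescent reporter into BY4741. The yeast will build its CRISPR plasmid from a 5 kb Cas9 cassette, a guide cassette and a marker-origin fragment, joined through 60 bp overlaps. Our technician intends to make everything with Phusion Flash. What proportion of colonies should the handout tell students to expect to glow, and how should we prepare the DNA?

A quick estimate from polymerase error rates would wrongly promise that nearly every colony glows. Work instead from how a colony arises.

Growth requires only the marker and origin, whereas editing also requires Cas9 and the guide. If c is the share of colonies with complete plasmids and e is their chance of editing, then:

edited colonies / total colonies ≈ c × e.

Fidelity protects e, but the main loss is in c. Cas9 made with Phusion Flash assembles poorly, so expect roughly 40% edited. Plasmid parts made with the more error-prone PrimeSTAR GXL give about 1.5 times that.

Joining depends on overlaps, so a useful test must require them. Tailed primers supply their own. Instead, re-amplify each purified, diluted part with primers of about 20 nucleotides at its extreme ends, beside a correctly assembled plasmid that must amplify and a blank that must not. Expect the Phusion Cas9 to fail and the GXL version to pass.

Prepare the class's plasmid parts with GXL, keep Phusion Flash for the donor, and write "roughly 60%" in the handout.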